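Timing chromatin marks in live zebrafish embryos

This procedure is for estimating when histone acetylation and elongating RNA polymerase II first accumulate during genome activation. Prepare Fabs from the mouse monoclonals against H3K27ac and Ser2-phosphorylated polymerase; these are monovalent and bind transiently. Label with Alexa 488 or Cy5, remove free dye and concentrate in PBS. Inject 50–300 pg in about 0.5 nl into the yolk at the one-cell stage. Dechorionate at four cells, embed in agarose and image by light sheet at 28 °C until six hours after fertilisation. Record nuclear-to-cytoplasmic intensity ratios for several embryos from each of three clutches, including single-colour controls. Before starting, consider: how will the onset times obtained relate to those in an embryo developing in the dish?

Fab imaging was developed in mammalian cells and mouse embryos, so it helps to ask what it relies on there. It needs recognisable epitopes, access to nuclei and enough time to equilibrate. Your fish supply the first two, since the H3 tail and polymerase repeats are highly conserved, and early cytoplasmic streaming carries soluble protein from the yolk into the blastomeres.

The method also needs the probe to leave its targets working. You could worry that injection delays development or that bound Fab excludes acetyl readers and elongation factors. However, 0.5 nl is well under one percent of the egg's volume and is a routine injection. Your dose is about 1–6 femtomoles, giving roughly tens of nanomolar to around a hundred nanomolar in the cytoplasm. Delaying activation would require keeping a substantial share of sites unavailable. Monovalent Fabs cannot crosslink them and typically exchange within seconds, so natural partners retain access. Appreciable interference is unlikely, particularly at the lower doses.

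The clearest difference from mammalian cells is speed. Cleavage cycles last only about 15 minutes, and nuclear enrichment must be re-established after each mitosis. A Fab of about 50 kDa enters passively, so the ratio may lag by minutes and understate brief early signals. Small foci can also appear before they shift the whole-nucleus average. These effects could move a threshold crossing by about a cycle, but should not distort the overall progression.

You can expect the onset times to be a good estimate of those in a dish at the same temperature, to roughly a cell cycle. Acetylation should precede elongating polymerase, with early foci during late cleavage and broad accumulation around the 1,000-cell stage, near three hours. Compare ratios at matched points in interphase, and report cell stage alongside clock time, with uninjected siblings as your staging reference.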